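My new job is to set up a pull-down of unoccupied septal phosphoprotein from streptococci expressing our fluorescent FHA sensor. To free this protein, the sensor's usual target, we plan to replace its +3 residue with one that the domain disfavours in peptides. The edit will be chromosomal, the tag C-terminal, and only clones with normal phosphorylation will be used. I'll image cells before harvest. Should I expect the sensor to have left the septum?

The obvious fear is that the edit will stop the kinase recognising the site, but selecting normally phosphorylated clones covers that.

What makes me hesitate is that we are predicting the separation of two complete molecules from the behaviour of a snippet. Spoiling one contact may achieve little if another helps hold the pair together, or if that partner remains by far the easiest to find.

Our protein will retain its phosphate and everything outside one side chain. Even replacing the whole stretch from −2 to +3 can leave an FHA sensor on its target, with recruitment merely weakened, and I have no reason to think that one substitution will do better. I expect a septal band, perhaps dimmer. Calling that protein unoccupied would build a false premise into the pull-down.

In cells, +3 alone need not determine which protein an FHA domain follows. A second interface probably helps, although the evidence is limited. I'll model the whole phosphorylated target with the domain, compare it with a non-recruiting substrate, and look for unique contacts, including beyond the usual binding loops. Then I'll make two-residue changes in the target, the sensor and both. A real contact should show reduced recruitment from either side, with phosphorylation and sensor abundance unchanged and no bright aggregates.

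A threonine-to-alanine strain will define complete release. I'll also try domains with other peptide preferences. If they all follow this protein, its phosphosite may simply be the most available, and contact mutations may not free it fully.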